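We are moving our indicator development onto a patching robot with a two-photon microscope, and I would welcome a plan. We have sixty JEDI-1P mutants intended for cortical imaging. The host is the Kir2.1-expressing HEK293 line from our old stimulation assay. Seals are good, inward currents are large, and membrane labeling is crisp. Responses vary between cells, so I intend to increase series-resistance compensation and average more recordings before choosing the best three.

The detail that matters is the Kir2.1 left over from your old assay. Even under perfect clamp, it reduces ASAP-type responses and moves their midpoints positive. JEDI-1P may lose around a quarter, and single mutations can change the loss severalfold. Compensation cannot repair an effect that needs no conduction, and averaging only makes a biased ranking more precise.

1. Move to cells without added Kir2.1. Your robot already sets the voltage, so this is the simplest and most valuable change. If another stage needs a negative resting potential, try Kir2.2 and titrate its DNA against that potential.
2. Record the parent and several mutants from −120 to +80 mV, with and without any channel you intend to keep.
3. Divide each cell's fluorescence by its value at −120 mV. Fit F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)) for amplitude A, midpoint Vh and slope factor k. Do not trust parameters from almost flat traces.
4. Compute ΔF = F(−120) − F(+80), then loss = 1 − ΔF(with channel)/ΔF(alone). Keep the channel only if losses and midpoint shifts are small and the order of mutants survives.
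5. Graph each cell's ΔF against current density at −120 mV. Extra scatter and weaker signals at larger currents suggest interference. To separate this from clamp error, express nonconducting Kir2.1-V302M in the plain host. Suppression that persists cannot come from the channel's current.
6. If Kir2.1 must stay, try the equivalent of A79W in the sensor's S1 helix. It protects rEstus-NI and rEstus2s, but you must verify the curve and speed in JEDI-1P.
7. Run all sixty under the accepted conditions, including earlier rejects, and calibrate the finalists in cells whose Kir2.1 expression matches their intended use.

The evidence comes from overexpression in cell lines, and direct binding is inferred. Effects at native levels are unmeasured, so confirm the final curves by patching neurons.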